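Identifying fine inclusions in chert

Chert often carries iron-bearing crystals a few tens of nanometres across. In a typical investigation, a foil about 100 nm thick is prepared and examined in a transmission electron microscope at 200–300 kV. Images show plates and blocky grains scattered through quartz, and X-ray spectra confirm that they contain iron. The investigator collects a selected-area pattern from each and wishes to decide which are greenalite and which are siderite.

The grains are thinner than the foil, so quartz lies above or below them. It dominates the pattern and rescatters the mineral's beams, adding spots at g(mineral) ± g(quartz), where g is a reciprocal lattice vector. Subtracting quartz reflections leaves these extras behind.

Quartz, however, amorphizes under the beam faster than either mineral, so erase its reflections before collecting data to index.

1. Calibrate on fresh quartz, and finish any texture imaging or iron valence measurements, because the change is permanent.
2. Record a starting pattern.
3. Illuminate the entire selected area at imaging intensity, condensing gradually if nothing changes. A fully focused probe can damage greenalite.
4. Stop when a halo near 4 Å replaces the quartz spots while the inclusion's spots stay sharp and unmoved.
5. Record and index, using d = 1/|g|.

Greenalite viewed edge-on must show both its 7.2 Å basal spacing and its roughly 23 Å superlattice, since related silicates share the former. Siderite gives 3.59, 2.79, 2.35 and 1.73 Å.

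This selectivity rests on practical experience without measured dose thresholds, so try an expendable grain first.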